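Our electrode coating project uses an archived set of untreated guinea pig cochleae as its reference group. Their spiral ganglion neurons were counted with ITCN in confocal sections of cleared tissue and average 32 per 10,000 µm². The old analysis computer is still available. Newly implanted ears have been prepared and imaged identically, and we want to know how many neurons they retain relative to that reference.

1. Inspect the old plug-in first. Without a threshold field, assume 0.0, which inflates counts by roughly 60% and could make correctly counted implanted ears appear depleted.
2. Count both groups with UC Santa Barbara's ITCN at 0.1, because the ImageJ website's version reportedly cannot be adjusted.
3. If archived counts made at 0.0 cannot be repeated, multiply their mean by 0.63 for comparability, so 32 becomes about 20.
4. Treat that factor as a thinly supported whole-cochlea estimate. Where images survive, prefer blind manual totals divided by matching automated totals.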